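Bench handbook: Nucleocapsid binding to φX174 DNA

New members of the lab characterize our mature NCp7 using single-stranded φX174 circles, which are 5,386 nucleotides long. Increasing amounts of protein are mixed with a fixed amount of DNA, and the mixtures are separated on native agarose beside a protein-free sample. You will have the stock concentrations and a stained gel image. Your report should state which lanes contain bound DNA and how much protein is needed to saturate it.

Migration depends on a molecule's dimensions as well as its mass and charge. NCp7 can draw a floppy DNA circle into a particle so small that it travels ahead of naked DNA. Scoring only retarded material therefore overlooks bound molecules.

1. Work out both concentration and ratio. DNA at 1 ng/µL contains about 3 µM nucleotides. You need both numbers because a ratio that yields separate particles in a dilute tube can yield aggregates in a concentrated one.

2. Use 1 ng/µL circles in 100 mM NaCl and 1 mM magnesium at pH 7.4. Lowering the salt, leaving out magnesium or using linear DNA encourages aggregation.

3. Incubate for 30 minutes at 37 °C. Particles fuse more slowly than they form, so waiting longer adds aggregates. Chilling suppresses fusion but also delays compaction.

4. Titrate across saturation, for example with 0, 75, 150, 300, 375, 600 and 1,000 nM protein. Expect the tightest particles around 300–375 nM, or one protein per 8–10 nucleotides, with smearing beyond that.

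5. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, then stain it. The long run separates the different states. Measure the distances yourself, since particle size does not predict them.

6. Inspect both sides of the free band, after locating any linear contaminant in the control. Faster DNA is bound and compacted. Slower DNA suggests coating with little compaction, while a trailing smear or stained well suggests aggregation. An unmoved band shows only that no shift is detectable, so interpret it within the whole series.

7. Test your assignments by diluting protein and DNA together, which should favour the fast band over the smear. Verify separate compact particles by atomic force microscopy or light scattering.

8. Establish new thresholds if you change systems, because the evidence comes mostly from one protein family on long circles. Even within that family, NCp15 retards DNA, NCp9 accelerates it at low ratios but aggregates it readily, and a mutant that cannot bind zinc aggregates it without acceleration. Do not apply the prediction to duplexes or short oligonucleotides.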